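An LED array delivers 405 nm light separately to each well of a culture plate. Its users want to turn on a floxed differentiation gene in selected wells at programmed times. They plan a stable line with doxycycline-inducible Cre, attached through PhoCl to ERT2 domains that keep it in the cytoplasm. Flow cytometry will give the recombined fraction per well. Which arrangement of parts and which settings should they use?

Suppose a cell contains N fusion molecules, and illumination separates each PhoCl independently with probability p.

With an anchor on either side, Cre needs two separations, so Np² molecules are freed. With one cleavage site, Np are freed. For an illustrative p of 0.2, that means 4% against 20%. Photoconversion is visible either way, so flanked Cre can look activated yet fail to recombine. This explanation is unproven, and N-terminal truncation of Cre may matter too.

Dark activity scales roughly as Nq, where q is the intact fraction escaping retention. A second ERT2 lowers q, and placing it behind the same PhoCl preserves Np. The design that follows is **Cre-PhoCl-ERT2-ERT2**, with full-length Cre, a free N-terminus and roughly seven glycine-serine residues between the anchors.

Because leak accumulates irreversibly, N should be small and short-lived. Titrate from 2-10 nM doxycycline for 24 hours, wash, and promptly run three 30-second flashes at 0.5 mW/mm², four hours apart.

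After five to six days, measure untreated (U), light-only, doxycycline-only (D) and doubly treated (T) wells. Removing baseline gives (T − U)/(D − U), which you maximise subject to adequate yield.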